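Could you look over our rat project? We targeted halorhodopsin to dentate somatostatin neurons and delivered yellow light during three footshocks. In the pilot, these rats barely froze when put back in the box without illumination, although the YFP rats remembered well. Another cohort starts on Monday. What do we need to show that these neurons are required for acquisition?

Fear learned while hippocampal somatostatin neurons are silent can stay hidden until they are silenced again. Your pilot therefore cannot separate failed acquisition from failed retrieval. The evidence comes from mice and is mixed across labs, so treat it as something to check in rats.

On Tuesday, test each rat without shocks in both the conditioning box and a box with different walls, floor, and odor. Start half the rats in each. You need both because somatostatin silencing can elicit freezing in unfamiliar surroundings, while other interventions may do so only in the conditioning box.

Each session should run two minutes off, three on, and two off, using Monday's fibers, wavelength, and power. Measure unilluminated recall afterward. Subtract initial percent freezing from illuminated percent freezing, and compare with YFP rats and with halorhodopsin rats shocked without light.

If only the halorhodopsin rats trained under light show a reversible increase, in either box, they acquired fear. If every test shows poor recall despite confirmed silencing and good control learning, you can suggest impaired acquisition or consolidation.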